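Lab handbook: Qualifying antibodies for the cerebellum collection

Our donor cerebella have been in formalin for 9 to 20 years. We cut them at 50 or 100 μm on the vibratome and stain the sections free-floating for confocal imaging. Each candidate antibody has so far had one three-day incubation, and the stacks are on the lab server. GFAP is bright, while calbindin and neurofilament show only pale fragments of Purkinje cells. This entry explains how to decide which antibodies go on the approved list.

Give a weak antibody fresh rounds before rejecting it. One incubation can mimic epitope loss, possibly because antibody runs low or diffuses slowly through cross-linked tissue. Replenishing often restores labeling without retrieval or clearing.

1. Expose sections in PBS to a 30-watt ultraviolet lamp for 18–24 hours, because autofluorescence hides weak signal.
2. Permeabilize in 0.3% Triton X-100 for 30 minutes, then add 2% horse serum for two hours to limit nonspecific binding.
3. Shake in primary, diluted 1:200–1:250 in blocking solution, for 72 hours at 4 °C.
4. **Replace with freshly prepared primary for another 72 hours** to renew the supply. Start with two rounds in total at 50 μm and three at 100 μm.
5. Wash and apply secondary for two hours at room temperature. Repeat with fresh secondary at 100 μm, since it must also reach the center.
6. Compare one, two and three rounds on adjacent sections, including the oldest cerebellum and no-primary controls, because the evidence is mainly qualitative. Approve the fewest giving correct morphology at every depth. If three fail, try another antibody against that target.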